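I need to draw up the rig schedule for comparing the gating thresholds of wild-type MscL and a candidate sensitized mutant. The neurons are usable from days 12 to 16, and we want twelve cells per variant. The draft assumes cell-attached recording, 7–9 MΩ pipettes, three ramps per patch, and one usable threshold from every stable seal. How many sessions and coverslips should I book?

The arithmetic treats a briefly loaded specimen as a finished measurement. But where surrounding material resists the first few loads, the property of interest may not show until that material has relaxed. A schedule built around short tests can then fill every slot with the wrong quantity.

In our neurons, that resistance probably comes from the cytoskeleton. Three ramps could leave the mutant looking as hard to open as wild type, and we'd spend the whole culture on a false negative.

I have to budget for full responses, the large, low-noise currents with sharp closure that emerge over repeated cycles. Those are what expose a mutation's effect, whereas the partial flickers common at the start give nearly interchangeable thresholds. The evidence is thin and no best cycle count is established, so I'll book a pilot first.

I'll try ten ramps to about 150 mmHg, with recovery between them, score waveforms blind, and settle the rate, rest and cycle limit. That should give me the time per patch and the fraction converting for each variant. If, say, half yield several full responses, twelve usable cells means twenty-four stable seals per variant. I'll book sessions and coverslips from that figure, and never fill a shortfall with partial thresholds.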